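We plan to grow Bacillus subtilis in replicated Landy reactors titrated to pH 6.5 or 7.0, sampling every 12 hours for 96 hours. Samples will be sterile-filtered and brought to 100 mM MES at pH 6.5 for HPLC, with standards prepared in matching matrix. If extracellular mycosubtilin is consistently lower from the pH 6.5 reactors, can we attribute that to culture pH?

A concentrated buffer makes me pause, because an additive in great excess can hinder whatever is working in it. Phosphate, for instance, makes the enzyme KPC-2 look inefficient by competing with its substrate. In growing Bacillus cultures, 100 mM MES can lower mycosubtilin about sixfold, so MOPS alone is preferable in flasks despite more drift.

But suppressing production requires producing cells, and yours are removed before MES arrives. All samples and standards then receive it equally.

So yes, a difference beyond replicate variation would support an effect of culture pH under your conditions. Proceed as planned, and compare the full time courses, since mycosubtilin can peak and decline, while surfactin, should you measure it, can accumulate after 48 hours.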